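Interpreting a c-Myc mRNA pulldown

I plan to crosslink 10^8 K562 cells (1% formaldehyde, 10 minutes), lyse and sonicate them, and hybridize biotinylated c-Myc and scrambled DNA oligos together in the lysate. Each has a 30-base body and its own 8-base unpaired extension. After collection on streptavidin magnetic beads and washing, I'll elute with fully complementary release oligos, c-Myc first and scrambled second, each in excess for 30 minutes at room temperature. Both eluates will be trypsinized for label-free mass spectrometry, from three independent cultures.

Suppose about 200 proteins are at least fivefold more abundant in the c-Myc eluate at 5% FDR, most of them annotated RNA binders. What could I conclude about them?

The comparison depends on each release oligo freeing its own cargo, so I would first consider incomplete displacement. An eight-base toehold with excess complement normally drives exchange well within 30 minutes, and the probe was added after fixation, so it is not crosslinked to the RNA. Any complexes left behind would mainly reduce yield or leak into the scrambled eluate, shrinking your ratios rather than creating hits.

Elution order could work the other way, because loosely held background gets its first chance to leave in the c-Myc fraction. To produce fivefold enrichment, though, it would have to survive washing and then leave with a half-life under roughly 13 minutes. A few proteins might, but with thorough washing this is unlikely to explain most of 200. A mock elution beforehand would show it cheaply.

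The c-Myc probes could also capture partly complementary transcripts, which would bring their own RNA binders. Well-chosen 30-mers and sequence-specific release limit this, and RT-qPCR for c-Myc against rRNA and abundant mRNAs would confirm selectivity.

You could reasonably call these proteins candidate components of c-Myc RNA complexes in K562 cells, with the abundance of known RNA binders supporting that reading. Formaldehyde preserves indirect contacts, so they need not touch the RNA themselves. The list also pools different stages of the transcript's life, and many members will bind other mRNAs too. Claims of direct binding would need CLIP, and claims of c-Myc selectivity would need comparison with another captured mRNA.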